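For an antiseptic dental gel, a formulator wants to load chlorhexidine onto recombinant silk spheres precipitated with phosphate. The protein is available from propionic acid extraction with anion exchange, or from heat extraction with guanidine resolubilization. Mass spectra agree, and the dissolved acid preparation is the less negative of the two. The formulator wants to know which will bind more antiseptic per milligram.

Start from what each measurement sees. Solution zeta potential reflects dissolved chains, whereas cationic chlorhexidine meets packed ones. Acid-extracted silk without guanidine treatment can contain more beta-sheet, which may hinder packing and expose different residues. The less negative stock can thus yield porous spheres about twice as negative as the alternative.

It follows that folding should be compared before assembly, and charge afterward. Record circular dichroism with both stocks at about 1 mg/ml. Mix each with ten volumes of 2 M potassium phosphate at pH 8, then image the spheres and measure their zeta potential in 10 mM NaCl.

Bound drug leaves the liquid, so mass balance gives loading = (initial concentration − supernatant concentration) × volume / sphere mass. Incubate overnight, with a neutral compound in parallel. Extra area should help both compounds, so a chlorhexidine-only gain suggests electrostatics. This test matters because the expectation rests on one silk with doxorubicin.

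Finally, guanidine unfolds protein, so precipitating the stock and redissolving it in 6 M guanidine thiocyanate before dialysis should remove size and texture differences. Charge and loading must then be measured again.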